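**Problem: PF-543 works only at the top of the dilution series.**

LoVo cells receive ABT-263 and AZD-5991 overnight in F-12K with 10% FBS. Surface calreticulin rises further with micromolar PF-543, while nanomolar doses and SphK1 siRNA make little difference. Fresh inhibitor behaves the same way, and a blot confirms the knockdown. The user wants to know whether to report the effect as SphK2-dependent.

**Possible cause.** Sphingosine-1-phosphate (S1P) from the serum may replace what SphK1 no longer makes. This could blunt both the drug and the siRNA, so their agreement does not establish SphK2 dependence. Ruling out drug binding to serum would not settle it either.

**Remedy.** Make 5% delipidated FBS the standard treatment medium for isoform tests.

1. Rinse cells 24 hours after seeding and assign wells to delipidated or ordinary FBS, both at 5%.
2. Keep the stimulus below saturation in each. Try 0.25 µM ABT-263 with 0.125 µM AZD-5991 in delipidated wells.
3. Repeat the titration for 20–24 hours, including inhibitor-only controls and a 100 nM dose.
4. Divide each co-treatment reading by the matching stimulus-only reading.

**Interpretation.** Enhancement at 100 nM indicates that blocking SphK1 can suffice in delipidated serum. Suspect SphK2 or an unrelated target when high doses remain necessary there despite confirmed SphK1 inhibition.

**Verification.** Repeat the knockdown in delipidated serum. S1P has not been proven to be the masking factor, so also check whether replacing it on albumin, at the ordinary medium's measured concentration, reverses the enhancement.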